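Someone analysing brain scans might expect low average head motion to guarantee trustworthy data. But that average, taken after bad frames are deleted, leaves out the worst movements. Estimates of communication between regions can still depend on how many frames each person lost.

In bacterial surveys of food, primers aimed at gyrB also amplify its relative parE. Some species yield mostly parE, so rejecting those reads tilts the census toward their neighbours. In each field, what is thrown out differs among the things being compared.

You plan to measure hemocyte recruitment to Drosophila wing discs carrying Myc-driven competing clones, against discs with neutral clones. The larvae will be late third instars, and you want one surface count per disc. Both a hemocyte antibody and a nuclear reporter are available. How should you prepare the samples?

Ask where preparation could remove part of the target, because a step that removes selectively changes what the final number means.

- **The filter** is frame deletion, read rejection or, here, washing.
- **The unequal loss** falls on restless people, parE-rich species or weakly attached hemocytes.
- **The false conclusion** is that scans are clean, species are rare or, after forceful washing, discs don't recruit.

The match stops at the remedy. Rejected reads should be restored, but loose hemocytes settle on any disc in unpredictable numbers and can swamp the comparison. Recruits probably bind more firmly, so you want controls to lose more.

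Choose the reporter, since antibodies add many washes. Fix in 4% paraformaldehyde for 30 minutes, then begin with three or four 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation. This hasn't held in every lab, so plot both groups' counts over zero to five washes. Select a point where controls have settled low and competing discs still hold cells, and use it unchanged on independent samples.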